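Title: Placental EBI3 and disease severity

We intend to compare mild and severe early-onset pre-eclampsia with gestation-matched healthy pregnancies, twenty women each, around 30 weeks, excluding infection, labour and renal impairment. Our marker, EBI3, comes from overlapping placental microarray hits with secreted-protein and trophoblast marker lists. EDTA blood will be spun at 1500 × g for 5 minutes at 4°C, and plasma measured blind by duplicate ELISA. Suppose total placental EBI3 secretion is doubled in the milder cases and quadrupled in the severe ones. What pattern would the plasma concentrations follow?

I start from the balance that sets a plasma concentration: at steady state, it is the secretion rate divided by clearance. Syncytiotrophoblast releases EBI3 directly into maternal blood, and levels rise well above non-pregnant values as gestation advances. Matching gestation and excluding renal impairment remove two obvious distortions, and since the premise concerns total secretion, smaller placentas are already accounted for.

Could maternal cells blur this? Activated monocytes, dendritic cells and B cells can make EBI3, and pre-eclampsia is inflammatory. If a constant maternal source supplied half the healthy signal, the ratios would shrink to 1:1.5:2.5. But the low non-pregnant background suggests a much smaller share, especially without infection or labour. Taking a tenth as a rough illustration, I get 1:1.9:3.7, and any extra inflammatory production would push the cases upwards.

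Then I wonder what handling does besides separating plasma. Five minutes at 1500 × g leaves some platelets and placental vesicles, and chilling can activate platelets. To matter, these would have to release EBI3 in amounts rivalling the soluble pool. Platelets are not a recognised major store, and any EBI3 in trophoblast vesicles is still placental. EDTA strips metal ions, but I know of no metal requirement for EBI3 stability, and it is washed away before the enzyme step of a usual sandwich ELISA. Modest losses to tube walls should be similar across groups and far short of twofold.

I therefore expect a stepwise rise, lowest in healthy pregnancies, roughly twofold higher in mild disease and roughly fourfold higher in severe disease, provided samples are diluted into the ELISA's working range. Individual values will probably overlap between neighbouring groups, but the group averages should follow placental output at about 1:2:4.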